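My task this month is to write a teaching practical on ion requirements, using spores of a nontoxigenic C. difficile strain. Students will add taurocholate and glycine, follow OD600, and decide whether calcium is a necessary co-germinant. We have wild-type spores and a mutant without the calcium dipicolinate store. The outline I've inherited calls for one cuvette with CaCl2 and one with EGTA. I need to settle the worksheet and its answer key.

That outline has no cuvette in which calcium is simply left out. It jumps from adding the ion to stripping it away, and students could read any EGTA block as proof of a co-germinant requirement. In the 630∆erm background in vitro, taurocholate and glycine are enough without added calcium, even for store-free spores, while as little as 2–10 µM EGTA inhibits. A chelator interferes with every use of trace calcium, signaling or otherwise.

I'll build the main exercise around the mutant in ordinary buffer, because wild-type spores would supply calcium to each other. Store-free 630∆erm loses only 10–15% of its OD600 in an hour with 0.2% taurocholate and 50 mM glycine, so I'll include a nongerminating control for settling and confirm weak responses by time-lapse microscopy.

The EGTA effect isn't established for our teaching strain, so I'll titrate it beforehand. If it blocks, a second exercise will use the lowest dose that largely does so, in four cuvettes: untreated, EGTA, equimolar CaCl2, and both. The answer key will rest on the ordinary-buffer cuvette, headed "no added calcium."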